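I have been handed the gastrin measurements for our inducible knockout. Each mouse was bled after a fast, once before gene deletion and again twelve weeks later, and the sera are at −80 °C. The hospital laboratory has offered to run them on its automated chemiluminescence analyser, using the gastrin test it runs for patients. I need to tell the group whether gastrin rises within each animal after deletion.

Pairing will not help if these antibodies barely see mouse gastrin, because both bleeds would read alike. Spike and dilution checks are worth doing, but could pass regardless. I will first submit sera from several mice with established hypergastrinaemia and matched normals, plus high serum diluted towards normal to test sensitivity. I want exp(mean ln high − mean ln normal) to show clear separation of roughly the expected size. If it is flat or strongly compressed, the analyser cannot answer our question, and my unthawed aliquots go for a mouse-validated radioimmunoassay.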